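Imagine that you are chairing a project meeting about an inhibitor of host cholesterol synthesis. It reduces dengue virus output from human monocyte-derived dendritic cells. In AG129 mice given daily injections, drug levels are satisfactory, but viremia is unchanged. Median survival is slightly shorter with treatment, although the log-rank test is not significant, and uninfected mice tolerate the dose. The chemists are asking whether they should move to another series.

Tell them to wait for one experiment. The survival gap does not establish harm, though real toxicity or significantly worse disease would count against the drug. Now look at what changed between dish and mouse. Dendritic cells can respond to interferon, while AG129 animals lack both the type I and type II receptors. Nothing in the label "cholesterol inhibitor" guarantees that the drug works without them.

The experiment has four arms: AG129 and wild-type bone marrow macrophages, each with vehicle or a concentration that leaves cells healthy. Read out dengue RNA and infectious titer, and confirm that wild-type controls sit well above the detection limit. Within each strain, subtract treated log10 titer from vehicle log10 titer. Use the interaction term to test whether those reductions differ.

Should the drug work in both, the chemists can reasonably move on. Should it work in wild-type cells alone, your mice may have given a false negative. That possibility has limited support so far, and strain background could also explain it, so follow up with background-matched knockouts.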